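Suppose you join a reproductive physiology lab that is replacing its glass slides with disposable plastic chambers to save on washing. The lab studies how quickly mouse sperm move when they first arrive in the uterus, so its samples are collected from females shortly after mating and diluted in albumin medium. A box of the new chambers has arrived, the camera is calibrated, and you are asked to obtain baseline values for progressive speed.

A sperm track measures swimming only while the head is free to travel. A cell anchored by its head goes on beating and may be scored as motile, although it gets nowhere. If half the cells are anchored throughout, your mean straight-line velocity is roughly halved.

On glass, expect about three quarters of fresh ejaculated mouse sperm to attach at least intermittently, even with albumin. Will plastic be better? We cannot infer that from glass, so you have to look.

And what you test with is crucial. Use fresh ejaculate, because epididymal sperm seldom stick in albumin and can make a poor chamber look excellent. Divide it among the plastic chamber, bare glass, and glass coated on both faces with 0.5–1% agarose, dried thin and rehydrated. That coating must prove itself too. Count motile cells whose heads are held, briefly or continuously, and adopt a surface where about a tenth or fewer attach and the tails stay vigorous. Then collect your baseline from free tracks, at a consistent early time, reporting attachment alongside speed.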